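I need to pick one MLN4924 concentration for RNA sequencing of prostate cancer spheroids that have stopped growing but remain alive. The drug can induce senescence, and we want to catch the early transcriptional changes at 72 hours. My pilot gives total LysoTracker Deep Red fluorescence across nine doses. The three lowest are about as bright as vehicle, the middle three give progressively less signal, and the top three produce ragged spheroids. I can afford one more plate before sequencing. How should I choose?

The usual choice would be the dose with the strongest LysoTracker signal, on the assumption that it contains the most senescent cells. Here that would probably have you sequencing barely affected spheroids. Deep Red accumulates in the viable outer layers, and its total falls with ATP. Arrest increases mean brightness too little to offset the lost growth, so you should expect no peak. Your target probably lies among the middle doses, since the total can halve well before overt death.

Use the remaining plate to locate it.

1. Space doses closely across that middle range, retaining vehicle and both extremes. Aim to keep spheroids below 450 µm so that apoptotic cores do not contaminate the expression profile.
2. Measure pretreatment ATP in spare wells, then add drug and a caspase-3/7 probe to the rest.
3. At 72 hours, add 20 nM Deep Red. Monitor loading and read every well at the same time, once uptake flattens at around eight hours.
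4. Collect total fluorescence, mean fluorescence, area, and roundness, which is perimeter²/(4π × area). An index climbing above one warns that a large area may reflect breakup.
5. Express the results relative to vehicle. Fit one decline, or two if arrest and killing separate, taking each EC50 midway between its upper and lower levels.
6. Measure ATP in those same wells and check that its EC50 is within about twofold of the dye's. Investigate any mismatch before choosing.
7. Find where final ATP equals pretreatment ATP. This is your tentative boundary between cytostatic and cytotoxic doses.

Choose a concentration just below that boundary where spheroids are small and intact, with preserved mean fluorescence and little caspase activity. Prepare fresh, unstained spheroids at that dose for RNA.

This pattern has been checked in few models and only over short treatments. It does not establish senescence, so confirm arrest with EdU and test senescence markers separately.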